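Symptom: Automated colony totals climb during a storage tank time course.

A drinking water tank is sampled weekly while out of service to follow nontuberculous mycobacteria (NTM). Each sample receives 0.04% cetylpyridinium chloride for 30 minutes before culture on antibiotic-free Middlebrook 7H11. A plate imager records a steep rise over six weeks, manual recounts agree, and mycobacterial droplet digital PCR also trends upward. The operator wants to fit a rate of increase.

Likely cause: The mix of colonies may have shifted. As background bacteria multiply, more survive pretreatment, and plates that began as mostly NTM can end up over 90% something else. Recounting cannot detect this. Neither can digital PCR, because both populations can rise together.

Check: Plot heterotrophic plate counts and disinfectant residual by week. A climb into thousands of CFU/mL is an informal warning that only identification can confirm.

Remedy: For every date, randomly select at least a tenth of the imaged colonies, and more if few prove to be NTM. Identify subcultures using bead-beating extraction and MALDI-TOF with a mycobacterial library and control. Track unknowns and failed regrowth separately, following up unknowns by sequencing or acid-fast staining.

Fit the curve to imager CFU/L × (NTM isolates ÷ isolates analyzed), and report raw totals and isolate numbers too. Never carry the first week's fraction forward, since that preserves the misleading slope.

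If adjusted values stay low while PCR rises, present both and mark those cultures compromised, as NTM may be overgrown. Add several plating volumes and a recovery-checked antibiotic medium to later rounds.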